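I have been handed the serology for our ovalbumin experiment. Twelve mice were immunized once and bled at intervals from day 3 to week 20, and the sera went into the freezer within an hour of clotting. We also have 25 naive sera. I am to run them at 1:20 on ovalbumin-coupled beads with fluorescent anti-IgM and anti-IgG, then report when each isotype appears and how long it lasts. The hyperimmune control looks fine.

Each reading arises when a secondary antibody reaches mouse antibody on a bead. Prompt freezing preserves complement, which probably attaches there and obstructs it, cutting signal roughly two- to tenfold. My control could stay positive while the faint first and last bleeds vanish, making the response look too short. Dilution might rescue plentiful IgG, but I cannot count on it for scarce IgM.

So I will split early, peak, late and naive sera and heat one aliquot of each, undiluted, at 56°C for 30 minutes. Longer or repeated heating could damage IgM. I will run the pairs together at 1:20, 1:40, 1:80 and 1:160, then divide heated by unheated median fluorescence. Ratios clearly above the naive ones suggest interference.

Published experience is mixed, so this pilot decides. If weak positives separate better, I will heat every bleed and probably use 1:20. Heating can raise background, so each isotype's cutoff must be the mean plus three standard deviations of identically heated and diluted naive sera. Anything below that is "not detected under these conditions."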